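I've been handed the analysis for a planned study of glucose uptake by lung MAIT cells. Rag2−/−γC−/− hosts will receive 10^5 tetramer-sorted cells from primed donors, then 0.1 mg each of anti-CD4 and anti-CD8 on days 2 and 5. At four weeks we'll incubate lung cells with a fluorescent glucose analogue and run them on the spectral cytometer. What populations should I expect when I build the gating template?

It's tempting to subtract everything that carries a targeted marker and expect the remainder. But the treatment ends early, and the population goes on growing before anyone looks. Under those conditions, simple subtraction is unreliable, because being a target in the first week doesn't necessarily mean being gone in the fourth.

Subtraction here would predict almost nothing but double-negative MAIT cells. If I gated only on those, I could throw away real CD4+ and CD8+ populations. If I dropped both markers from the panel, I could report a mixture's average uptake as belonging to one subset.

General reasoning can't give me the proportions, so I have to rely on how this system is known to behave. After these two doses, conventional T cells fall below detection, while MAIT cells end up only slightly changed in frequency, with a roughly wild-type spread of subsets. No mechanism has been demonstrated, and the evidence wouldn't exclude a modest shift or an early dip.

So I'll expect a nearly empty tetramer-negative T cell gate and three occupied MAIT gates, and report uptake separately for each. I'll ask for the input split, counting beads and a few untreated recipients for comparison. Should CD4 or CD8 staining vanish, I'll test for masking by residual antibody before recording any loss.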